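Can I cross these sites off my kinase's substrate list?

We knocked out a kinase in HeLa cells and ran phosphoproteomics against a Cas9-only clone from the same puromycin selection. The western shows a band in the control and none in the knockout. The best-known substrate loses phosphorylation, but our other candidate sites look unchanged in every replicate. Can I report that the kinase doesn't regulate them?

Best answer: First find out how much kinase that control contains. A clone can come through selection with a visible band but far less protein than the line it came from. Your best substrate may need very little kinase, while the other sites could already be at their knockout values in the control. Replicates would all share that error.

Run the control and knockout on one blot beside twofold dilutions of parental HeLa lysate, with a loading marker, and read the control's level off that series. If it is low, pick control clones close to parental. Repeat the mass spectrometry with parental cells included, normalizing each phosphopeptide to its protein's abundance, and check several established substrates. Then add the kinase back in steps up to the parental amount, and deplete it acutely in parental cells in case the clones have adapted.

The evidence for weak controls comes from one cell line, so only your blot can say whether you have one. Meanwhile, report that the sites did not differ detectably between these clones and that regulation at normal kinase levels remains possible.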